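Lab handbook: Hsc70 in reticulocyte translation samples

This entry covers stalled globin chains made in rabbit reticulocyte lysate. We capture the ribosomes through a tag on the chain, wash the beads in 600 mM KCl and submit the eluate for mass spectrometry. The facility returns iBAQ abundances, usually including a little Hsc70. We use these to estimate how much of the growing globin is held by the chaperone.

1. Divide every iBAQ by the 60S protein mean. Low 40S values mean an uncovered subunit interface, where Hsc70 may gain sites, so its signal could overstate globin binding.
2. Prepare several globin lengths identically, because chain binding should vary with length.
3. Locate Hsc70 by crosslinking mass spectrometry, including all ribosomal proteins in the search. Require globin crosslinks elsewhere, or missing links mean little.
4. Record constant occupancy with ribosome-only contacts as probable background. Varying occupancy with globin contacts supports engagement.

The mechanism is inferred from limited human evidence, so these checks must decide for rabbit.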